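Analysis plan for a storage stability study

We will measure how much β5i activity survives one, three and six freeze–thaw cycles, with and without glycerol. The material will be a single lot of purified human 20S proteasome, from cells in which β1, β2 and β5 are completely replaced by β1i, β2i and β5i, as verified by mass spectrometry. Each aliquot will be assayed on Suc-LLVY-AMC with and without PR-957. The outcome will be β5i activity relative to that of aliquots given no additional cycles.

We will use the lowest PR-957 dose that fully inhibits this lot. Such a calibration can mislead when a sample contains the β1–β2–β5i intermediate, which in purified form needs a higher dose than immunoproteasome. Its surviving activity can then be mistaken for that of standard proteasome. Our material has all three catalytic subunits fully replaced, so it contains neither that intermediate nor standard particles. The subtype used to set the dose is the only one being measured, and freezing cannot introduce another.

The analysis will proceed in six steps.

1. We will titrate PR-957 on reference aliquots that have had no additional cycles, with a fixed pre-incubation of 30 minutes at 37°C. The working dose will be the lowest at which peptide cleavage reaches its fully inhibited plateau.
2. Every study aliquot will be split between inhibitor and vehicle wells, with equal enzyme, substrate and solvent concentrations. Final glycerol will be matched across wells, so that an effect on the assay is not mistaken for protection during storage.
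3. We will fit the linear portion of each fluorescence trace and subtract the slope of an enzyme-free blank.
4. We will calculate β5i activity as the vehicle rate minus the inhibited rate. Replicate wells will be averaged, and separately frozen aliquots will serve as the units of analysis.
5. Retained activity will equal 100 times the aliquot's β5i activity, divided by the mean for reference aliquots in the same storage buffer on the same plate.
6. We will plot retained activity against cycle number for each buffer, and report the differences between buffers with confidence intervals.

Additional subtype references would not alter any of these calculations. We will therefore go ahead with the ordinary immunoproteasome dose in all storage conditions.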